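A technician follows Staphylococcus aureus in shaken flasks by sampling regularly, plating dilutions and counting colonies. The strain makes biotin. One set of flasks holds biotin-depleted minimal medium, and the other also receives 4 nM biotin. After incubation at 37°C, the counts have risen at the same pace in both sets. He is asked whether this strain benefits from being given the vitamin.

Colony counts rise as cells multiply, and added biotin accelerates this only if its supply limits growth.

**1. Has he ruled out a benefit?**

He has tested only 37°C. A benefit can vanish at the optimum yet appear at lower temperatures.

**2. What should he do next?**

He should repeat both treatments at 30°C, fit ln(count/mL) against time during exponential growth, and compare doubling times, calculated as ln2/slope.

**3. Is a difference guaranteed?**

No, results are mixed across labs. He should check his strain below, at and above its optimum, reporting each temperature separately.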